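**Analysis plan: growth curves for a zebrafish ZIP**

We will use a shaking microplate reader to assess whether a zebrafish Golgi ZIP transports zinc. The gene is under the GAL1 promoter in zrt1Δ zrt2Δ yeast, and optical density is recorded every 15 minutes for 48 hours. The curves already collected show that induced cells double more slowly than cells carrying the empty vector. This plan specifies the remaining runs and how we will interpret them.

The protein's Golgi address matters, because it can deliver stored zinc to the cytosol without either missing importer. The resulting excess can apparently slow even this zinc-poor host. We therefore cannot assign the slow doubling to expression burden or Golgi depletion, and will treat it as unresolved.

**Primary comparison.** Both strains will start at equal density in galactose medium containing solvent or TPEN. We chose TPEN because it crosses membranes, while EDTA chiefly limits external zinc. We will begin at 20 µM, a dose borrowed from agar, and step down if vector growth suffers.

For each independent transformant, growth rate will be the slope of ln(blank-corrected OD) against time during exponential growth. We will calculate:

Rescue = ZIP strain rate with TPEN − ZIP strain rate with solvent.

This value must be positive beyond replicate variation, and the gap from the vector must shrink. A ZIP-to-vector ratio alone will not count, since it rises whenever the control slows. Chelation should not relieve a general burden, so real rescue supports cytosolic excess.

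**Secondary comparison.** Spare wells will receive 3 mM ZnCl₂, since less may reveal nothing. Extra slowing will corroborate rescue but cannot stand alone, because independent stresses can combine. Faster growth will suggest Golgi depletion. Two null responses will leave transport undecided.

**Zinc pools.** Relative to induced vector cultures, we expect less ZRT1 promoter-luciferase signal, indicating more cytosolic zinc. We also expect less alkaline phosphatase activity, measured at 405 nm with p-nitrophenyl phosphate and matched lysate protein. This would suggest lower secretory zinc without showing that it restricts growth.

**Reporting.** Rescue will be called consistent with zinc transport into the cytosol, with greater confidence if the other readouts agree. We will not infer localization. Because the precedent is one protein and TPEN is not zinc-specific, we will follow up with zinc add-back and an inactive mutant.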